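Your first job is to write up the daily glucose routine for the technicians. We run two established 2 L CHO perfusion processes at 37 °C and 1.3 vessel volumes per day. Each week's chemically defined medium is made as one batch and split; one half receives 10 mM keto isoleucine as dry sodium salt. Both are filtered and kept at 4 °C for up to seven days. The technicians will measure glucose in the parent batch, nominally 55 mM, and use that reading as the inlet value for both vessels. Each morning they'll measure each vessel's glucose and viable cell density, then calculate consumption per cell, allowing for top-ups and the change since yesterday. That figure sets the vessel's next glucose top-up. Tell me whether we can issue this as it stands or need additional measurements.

We measure glucose before the split, so we need to ask whether anything changes it between there and each inlet. The salt goes in dry, and 10 mM is about 1.5 g per liter, which changes the volume by roughly a tenth of a percent. That is well below normal assay error. Could it consume glucose? The keto acid lacks the amino group that would react with a reducing sugar, and reaction with the medium's own amino acids is slow at 4 °C and common to both halves. Glucose passes through the filter, and cold, sterile storage leaves nothing to metabolize it. One reading therefore serves both halves for the week.

In the vessel, glucose can be consumed, accumulate or leave with the outflow. Chemical loss at 37 °C is small beside cellular uptake when the mean residence time is about 18 hours. Cell retention devices don't hold glucose back, so harvest and any bleed leave at the vessel concentration. With the known perfusion rate, the top-ups and the change since yesterday, our balance covers those routes.

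The supplement or its extra sodium might alter growth or glucose use. But we measure glucose and viable cells separately in each vessel, so any such effect appears in that vessel's figure and its top-up adjusts accordingly.

Finally, the sample reaches the analyzer. Keto acids can scavenge peroxide, which glucose oxidase methods detect, so could we read low? That reaction is slow at these concentrations compared with detection at an enzyme electrode, and colorimetric methods dilute the sample heavily and consume the peroxide as it forms. Hexokinase methods involve no peroxide at all. Nothing here suggests a bias large enough to affect feeding in two established processes, and each morning's fresh reading keeps small dosing errors from accumulating.

We can issue the routine as it stands, with no additional measurements, and I am confident in that.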